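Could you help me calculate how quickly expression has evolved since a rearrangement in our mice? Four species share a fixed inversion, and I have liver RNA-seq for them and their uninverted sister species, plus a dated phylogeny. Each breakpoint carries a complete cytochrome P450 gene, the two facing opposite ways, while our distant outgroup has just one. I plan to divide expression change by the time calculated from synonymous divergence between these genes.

Settle the denominator first, because it could make your rates much too low. Those complete genes may have been tandem neighbors long before the inversion separated them and flipped one. This resembles duplication by staggered breaks, and your outgroup may simply have diverged before the pair formed.

Read two ages from your phylogeny: the four carriers' common ancestor and their split from the sister species. Divide expression change by each and report the range, noting that ancestral polymorphism could lengthen the time. Keep the gene-based age as an approximate maximum unless breakpoint alignments support simultaneous origin.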